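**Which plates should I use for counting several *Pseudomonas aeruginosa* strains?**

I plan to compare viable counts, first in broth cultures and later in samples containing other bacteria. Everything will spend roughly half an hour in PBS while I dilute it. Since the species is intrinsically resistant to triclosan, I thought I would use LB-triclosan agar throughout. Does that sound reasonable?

Your counts would come out low, and unevenly enough to suggest false strain differences. After that PBS step, cultures lose from a quarter to four-fifths of their colonies on LB-triclosan, resistance notwithstanding, although those cells still grow on drug-free agar. Using LB for all resuspension and dilution prevents this in pure cultures if you want to keep your plates, but it is unproven for mixed samples. Since you have both kinds, plate everything on Vogel–Bonner minimal agar without triclosan, and include uninoculated material to confirm that the other bacteria are suppressed.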